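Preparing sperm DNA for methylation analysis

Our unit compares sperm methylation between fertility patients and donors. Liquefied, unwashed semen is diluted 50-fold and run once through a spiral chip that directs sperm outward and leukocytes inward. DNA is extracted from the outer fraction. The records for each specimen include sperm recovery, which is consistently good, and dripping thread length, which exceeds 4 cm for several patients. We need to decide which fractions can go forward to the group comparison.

Viscous semen can push leukocyte-sized particles into the sperm outlet even after 50-fold dilution, while sperm focus normally. Good recovery therefore cannot clear a fraction for extraction, and leukocyte DNA could masquerade as a patient methylation difference.

1. Hold specimens with threads over 2 cm, because one pass may leave most of their leukocytes in place.
2. Spike a test aliquot with fluorescent 10-µm beads to make carryover visible.
3. At the flow rate established with washed cells, run four passes, reloading the outer output and discarding the inner. The first one or two mainly condition the fluid, apparently by clearing gel-like material. Later passes purify.
4. Allow for the volume halving each time, so that the product exceeds the dead volume.
5. Count beads and sperm after each pass. Multiply the individual bead retention fractions to obtain total carryover, since retention changes between passes.
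6. Extract only once imaging shows beads at the inner wall and purity meets your target. If focusing never returns, dilute further or prewash.

The supporting evidence is limited and bead-based, so confirm removal with a leukocyte stain.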